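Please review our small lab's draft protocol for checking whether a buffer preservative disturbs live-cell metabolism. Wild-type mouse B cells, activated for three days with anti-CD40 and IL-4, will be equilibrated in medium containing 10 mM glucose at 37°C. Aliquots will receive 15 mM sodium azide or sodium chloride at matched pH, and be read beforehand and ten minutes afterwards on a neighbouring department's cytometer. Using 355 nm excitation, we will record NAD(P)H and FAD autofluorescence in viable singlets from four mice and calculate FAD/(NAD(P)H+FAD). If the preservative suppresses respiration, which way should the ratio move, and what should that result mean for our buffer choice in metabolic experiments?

Azide inhibits cytochrome c oxidase, and 15 mM should act well within ten minutes. With electron transport blocked, mitochondrial NADH accumulates and flavoproteins become more reduced. Since NADH fluoresces when reduced and flavins when oxidised, NAD(P)H should brighten, FAD should dim, and your ratio should fall.

Your sodium chloride control covers the added sodium and osmolarity, pH is matched, and the earlier reading accounts for differences between mice. Gating viable singlets limits distortion from dying cells. Activated B cells respire substantially, so there should be something to inhibit, although with 10 mM glucose they can sustain ATP and reoxidise cytosolic NADH by making lactate. They could therefore stay viable and show only a modest shift despite a severe respiratory block.

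Azide can also act on the measurement itself, because it quenches flavin fluorescence. That would lower the ratio without any change in respiration. I would guess the effect is modest for flavins sheltered inside proteins, but the ratio alone cannot establish that. Quenching would not brighten NAD(P)H, however, so the separate channels you already record can distinguish the explanations. At 355 nm, the long emission tail of NAD(P)H also enters the green channel, which can hide the fall in FAD and compress the change in the ratio.

Read the NAD(P)H channel alongside the ratio, then. A lower ratio with higher NAD(P)H, relative to the chloride control, supports respiratory suppression. A fall due only to dimmer FAD is ambiguous, and a flat ratio would not clear the preservative, given the spectral overlap and glycolytic compensation.

You should expect the ratio to fall, and at this concentration the risk of disturbed metabolism is high even if that fall is small. Use azide-free buffer for your live-cell metabolic experiments.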